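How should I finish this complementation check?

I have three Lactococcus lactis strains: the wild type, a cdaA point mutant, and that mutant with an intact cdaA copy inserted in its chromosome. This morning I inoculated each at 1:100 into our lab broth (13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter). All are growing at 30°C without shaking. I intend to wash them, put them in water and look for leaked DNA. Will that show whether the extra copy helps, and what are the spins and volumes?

Harvest all three directly from the broth they are in now, when each reaches an OD600 of about 0.5. Your plan is sound.

People run into trouble with this comparison when the last culture is in glucose-M17, heart infusion or a medium with extra NaCl. Cells short of c-di-AMP can then survive water fairly well despite being washed, leaving little visible defect for the intact gene to correct. The recipe you quote is unsalted glucose-yeast extract, the medium that brings the defect out, so you have nothing to regrow.

1. Take 1.5 mL from each culture and centrifuge for 3 minutes at 12,000 × g.
2. Wash each pellet in 0.1 M K2HPO4, brought to pH 6.5 with phosphoric acid and containing 10 mM MgSO4. Spin for 1 minute.
3. Wash again in a tenfold dilution of that buffer, and spin for another minute. Save the liquid from both washes.
4. Suspend each pellet in 100 µL of pure water.
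5. Within 1 minute, start a 3-minute spin at 17,000 × g. Keep the timing the same for every tube.
6. Load 20 µL of each supernatant in neighboring lanes of an agarose gel, taking care to leave the pellets behind.

The point mutant should release more genomic DNA and rRNA than the wild type. If the inserted copy works, that strain's bands should fade toward the wild-type level, and you can read this as complementation in the ordinary way. Repeat with independent cultures before reporting it.

Should even the point mutant give a blank lane, run the saved washes in case it broke early, and try a different growth medium before calling it stable. This behavior is documented for very few alleles, which makes your uncomplemented mutant the essential check. Report the outcome as stronger or weaker release, since the gel will not support a percentage of rescue.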